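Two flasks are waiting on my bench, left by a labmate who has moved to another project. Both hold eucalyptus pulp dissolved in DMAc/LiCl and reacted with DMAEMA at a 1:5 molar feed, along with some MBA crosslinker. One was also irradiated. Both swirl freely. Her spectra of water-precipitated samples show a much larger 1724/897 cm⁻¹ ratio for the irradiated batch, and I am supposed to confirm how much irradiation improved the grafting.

Repeating her preparation would not settle this, because irradiation may mainly have made more crosslinked PDMAEMA particles. Free swirling does not exclude them. They end up locked inside the precipitate and can contribute something like nine-tenths of the ester signal, exaggerating both the grafting and the gain.

Fortunately, 30 µm particles spin down from a thinned solution. I'll keep everything dry, add four volumes of 6.6 wt% LiCl in DMAc to one of sample, centrifuge (1,450 × g, 10 minutes), and clear the upper liquid through 10–16 µm sintered glass. Then I'll precipitate it in plenty of deionized water. That solid, the pellet and an unseparated sample will each soak for five days, with water changes on days two and four, before vacuum drying.

I want pellets that show ester but nothing at 897 cm⁻¹, since otherwise I have removed cellulose too. Then I'll compare I(1724)/I(897) between the two soluble fractions and weigh the microgel separately. The gain may well shrink, and whatever survives is still only an index, since entangled chains also absorb.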